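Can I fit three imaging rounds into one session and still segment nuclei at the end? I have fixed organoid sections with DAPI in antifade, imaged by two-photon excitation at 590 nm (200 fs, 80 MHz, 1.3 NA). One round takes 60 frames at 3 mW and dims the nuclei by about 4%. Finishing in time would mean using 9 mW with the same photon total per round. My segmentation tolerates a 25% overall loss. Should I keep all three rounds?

The natural first calculation cubes the power for bleaching and squares it for signal. That triples the dose, predicts about 30% loss and makes you drop a round. You can probably keep it, because mounted DAPI at these settings has a bleaching exponent b between 1 and 2 and a signal exponent s around 1.7.

At equal counts, dose scales as 3^(b−s). Taking the cautious b = 2 gives 1.4, with about ten frames per round. Your present dose per round is −ln(0.96) = 0.041, so three rounds lose 1 − exp(−3 × 0.041 × 1.4), about 16%. If saturation allows only five times the signal, use 12 frames and a factor of 1.8, giving about 20%.

Those exponents are only loosely established. On fresh areas of a matching slide, measure signal per frame S and drift-corrected decay rate k at 3, 6 and 9 mW. Replace 1.4 with the ratio of k/S at 9 mW to k/S at 3 mW. Then run all three rounds once and check for damage and segmentation errors.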